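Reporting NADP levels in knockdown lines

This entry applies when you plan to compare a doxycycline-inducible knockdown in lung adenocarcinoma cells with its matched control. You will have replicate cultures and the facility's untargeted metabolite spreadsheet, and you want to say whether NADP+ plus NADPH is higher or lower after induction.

1. Treat the spreadsheet's direction as provisional, because it can be backward despite replicates and controls.
2. Regrow both groups, because old extracts retain any preparation damage.
3. Quench rapidly, extract cold and quantify both labile forms against calibration curves. Compare the assays per cell so that they share a basis.

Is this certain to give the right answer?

No. The advice rests on one case whose cause is unknown, and targeted recovery can differ between groups. Test that by spiking both groups with each form at extraction.

4. Report the targeted result and any discrepancy. If unequal recovery could explain a conflicting result, claim neither direction.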